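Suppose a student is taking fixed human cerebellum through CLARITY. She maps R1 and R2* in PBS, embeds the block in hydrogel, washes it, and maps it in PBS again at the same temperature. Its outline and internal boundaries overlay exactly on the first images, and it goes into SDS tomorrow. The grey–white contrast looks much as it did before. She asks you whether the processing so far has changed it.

You may remember that comparisons across CLARITY stages can mislead. During SDS clearing, a block may expand to around three times its volume. The added water dilutes what is left, so fading contrast cannot all be credited to missing lipid. In that situation, you would bring the block back to size in 47.5% thiodiethanol and image it again to see whether some contrast returned.

Now look at where our student is. Her block has not yet met the detergent, and the overlay shows that neither tissue has expanded. Her two scans already share the same buffer, temperature and volume. Adding thiodiethanol would only introduce a solvent with relaxation effects of its own.

So she should make the ordinary comparison. She draws matching regions, finds the white-minus-grey difference for each rate, and computes one minus the ratio of the embedded difference to the original difference. If that is zero within her scan-to-scan repeatability, she can conclude that embedding caused no detectable change in contrast. That is what we would expect, since hydrogel alone alters these rates little.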